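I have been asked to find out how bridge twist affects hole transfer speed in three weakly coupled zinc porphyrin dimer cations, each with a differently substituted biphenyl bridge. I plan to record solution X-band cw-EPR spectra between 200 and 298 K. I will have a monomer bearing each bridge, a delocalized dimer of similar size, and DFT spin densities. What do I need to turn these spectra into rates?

My first instinct is to exchange four nitrogens per site, but that simulation can fit poorly. Matching the room-temperature spectrum with halved nitrogen couplings and monomer widths would give me no warning. Hopping also averages the unresolved proton couplings, and including them improves the fits.

So I need frozen-solution ¹H ENDOR of the dimers and monomers. DFT overloads the linker with spin. I will keep its pattern within each fragment, calculate distributed point-dipole tensors, and fit the porphyrin's spin fraction to the ENDOR spectra.

The five largest isotropic proton couplings then join the nitrogens in the two-site model. One way to get the residual width is to fit each monomer at each temperature with that model and a rate of 10⁻¹⁰ MHz. I can then freeze the width and vary only the dimer's rate.

Closer fits will not prove that my rates are more accurate. I will check charge localization against the monomers' near-infrared bands, and compare twists only from about 225 K upward, wherever the delocalized dimer shows no tumbling broadening.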